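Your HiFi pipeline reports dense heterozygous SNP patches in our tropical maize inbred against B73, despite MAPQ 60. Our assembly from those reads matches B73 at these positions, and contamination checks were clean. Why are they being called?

Most likely those reads come from duplicated or repeat-rich sequence that your line carries and B73 lacks. Reads from the extra copy land on the closest B73 match, and differences between the copies get called as heterozygous SNPs. MAPQ 60 only means there was no competing placement in B73. Your assembly can match perfectly at the true locus while holding the second copy elsewhere.

The quickest test is to take the reads carrying the alternate alleles from five to ten patches and map them to your whole assembly with minimap2 -ax map-hifi, including unplaced and alternate contigs. If they match cleanly at another locus with different flanks, and the original site turns homozygous, you have your answer. Against B73, you'd also expect roughly double depth or more, often with clipped reads at the patch edges.

For a genome-wide check, simulate 30x HiFi reads from your assembly and call against B73 twice: with all reads, then only those with over half their bases originating in regions that align one-to-one. Patches caused by this mismapping should largely vanish in the second run.

If the real reads stay put and depth is still high, the assembly probably collapsed or purged the extra copy. Look for it in the unpurged unitigs, or reassemble with hifiasm -l0, which turns off purging and suits inbreds.

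If depth is normal, alleles are near 50:50 and the reads form two haplotypes with the same flanks, suspect real residual heterozygosity. A primary assembly shows only one haplotype, which could be the one matching B73. This usually forms long blocks running through single-copy genes, and those calls should stay. For an important region that remains ambiguous, genotype selfed progeny: true alleles segregate, whereas fixed duplicates make every plant look heterozygous.

For duplication patches, mask the whole interval, using clustered heterozygous calls plus depth above about 1.5 to 2 times the single-copy median as a starting rule. Raising the MAPQ cutoff won't help. These reads have no correct place in B73, so repeat-aware Winnowmap2 is unlikely to help either, and may give less accurate calls than minimap2. If you need variants inside the patches, align the assembly to B73 and call from one-to-one syntenic alignments. Keep the mask for marker design too, since assays there may amplify both copies.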